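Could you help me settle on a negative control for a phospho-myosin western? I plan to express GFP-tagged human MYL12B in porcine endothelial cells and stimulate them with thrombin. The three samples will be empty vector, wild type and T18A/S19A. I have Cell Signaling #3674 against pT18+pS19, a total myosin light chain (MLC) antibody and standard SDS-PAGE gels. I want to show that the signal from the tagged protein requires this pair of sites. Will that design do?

The customary control is an alanine mutant that should erase the band, and it can fail when one of the two sites remains. In these cells, S19A is still phosphorylated at T18 after thrombin, and #3674 detects it on blots despite the two-site label. Work with that mutant calls for a Phos-tag gel to count phosphates.

Your control, however, is T18A/S19A. Neither site can be phosphorylated, and the introduced protein gives no #3674 band. Standard gels will answer your question.

1. Stimulate the vector, wild-type and double-mutant cultures with the same thrombin dose for the same time.
2. Harvest them identically, using rapid denaturing lysis with phosphatase inhibitors.
3. Load equal amounts of protein on duplicate SDS-PAGE gels, with size markers. Keep both endogenous MLC, near 20 kDa, and the GFP fusion, near 47 kDa, on the gel.
4. Transfer the proteins, fix the membranes for 45 minutes in PBS with 0.5% formaldehyde, then rinse and block them.
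5. Probe one membrane with #3674 and the other for total MLC. A suitable incubation is 60–90 minutes at 1:2,000 in Can-Get-Signal enhancer.
6. Wash, apply the matching secondary antibodies, wash again and image without saturating the bands.
7. Confirm on the total-MLC blot that the two fusions are present in similar amounts, since a poorly expressed mutant would also look blank.
8. Compare the phospho-signals at the size of the fusion. Expect a band for wild type and none for the double mutant. Endogenous MLC can appear lower down in every lane, and the vector sample identifies it.

If the double mutant is well expressed and lacks the band seen with wild type, conclude that the signal requires the T18/S19 pair. Keep T18A/S19A as your negative control and run the western as designed.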